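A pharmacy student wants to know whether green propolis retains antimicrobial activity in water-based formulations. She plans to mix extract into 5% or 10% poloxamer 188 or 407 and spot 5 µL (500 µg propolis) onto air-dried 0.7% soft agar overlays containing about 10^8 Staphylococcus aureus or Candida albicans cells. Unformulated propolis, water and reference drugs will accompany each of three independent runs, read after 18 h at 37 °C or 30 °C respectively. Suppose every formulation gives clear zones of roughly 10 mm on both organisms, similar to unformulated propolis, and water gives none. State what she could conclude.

A clear zone shows that something in the spot stopped the lawn growing, so consider what you would see if the propolis had been inactivated. Each spot would still deliver 250–500 µg of poloxamer, which the water control doesn't cover. However, 188 and 407 are mild nonionic surfactants that both organisms tolerate well. They can reduce adhesion, but are very unlikely to clear dense bacterial and yeast lawns, especially equally at both concentrations. You would expect growth across the spot. A vehicle-only spot, including any extract solvent, would document that.

Zone size is the greater limitation. A 5 µL drop already covers several millimetres, and poorly soluble propolis constituents diffuse only a short way beyond it. At 500 µg, a partial loss of activity could therefore leave the diameter almost unchanged.

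She could conclude that green propolis retains growth-inhibiting activity against S. aureus and C. albicans in both poloxamers at 5% and 10%, with zones comparable to unformulated extract at this dose. Claiming equal potency would need a dilution series, and claiming killing would need viable counts.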